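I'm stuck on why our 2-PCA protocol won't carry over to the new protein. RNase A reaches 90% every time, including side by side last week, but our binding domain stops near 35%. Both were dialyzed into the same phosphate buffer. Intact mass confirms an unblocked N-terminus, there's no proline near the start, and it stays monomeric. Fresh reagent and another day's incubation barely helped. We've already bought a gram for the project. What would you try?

Most likely this 2-PCA is a poor match for your domain. Conversion and stability depend on the protein and reagent together, and a plateau that survives fresh reagent and extra time suggests a less favorable equilibrium than RNase A's. A partly buried N-terminus is my second choice, followed by loss during workup.

Run small reactions at 10, 25 and 50 mM reagent, solubility permitting, overnight at 37 °C and pH 7.5. Alongside, screen 50 µM protein with other 2-PCAs, a triazolecarbaldehyde and an oxazoline at 100 equivalents, and a 2-ethynylbenzaldehyde at 10 to 25. The last two can also label lysines.

Check the pH after addition, especially with a hydrochloride salt, and keep any DMSO constant. Include a tube at your usual concentration with 2 to 3 M guanidinium chloride, avoiding urea because it can carbamylate the terminus. Measure intact mass immediately after cold desalting, then again after a day at 37 °C, comparing singly labeled yields. If multiple labels persist, even single ones may be misplaced, so map the site or change reagent.

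If another reagent clearly wins, switch. If single labeling rises with concentration and falls after cleanup, use more reagent, purify cold and use the conjugate promptly. If guanidinium helps, access is limiting, so label under those conditions if the domain refolds reliably.

Otherwise, add three to five flexible residues, with alanine at the mature terminus and no proline in second position. That may keep your gram useful. If recloning is out, 35% may be workable if you can separate the conjugate. For a linkage that must last weeks, I'd switch to sortase or cysteine labeling.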